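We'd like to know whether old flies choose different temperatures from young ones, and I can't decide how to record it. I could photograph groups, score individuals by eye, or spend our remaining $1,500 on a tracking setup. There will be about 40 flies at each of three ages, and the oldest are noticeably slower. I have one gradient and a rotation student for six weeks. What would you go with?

I'd photograph groups and keep the $1,500. A fixed phone or webcam on time lapse gives you what you need, whereas scoring by eye leaves nothing to recheck and tracking could eat much of the six weeks.

Split each age into five groups of eight, of one sex, and treat each group as a replicate. Use a gradient of about 18 to 32°C, photograph every minute, and convert positions to temperatures using probe readings along the surface. Run all three ages each day within the same two or three hours, rotating the order, and let flies recover from CO2 for at least a day.

The main trap is that slow flies can stay where they land or get stuck at the cold end, which looks like preference. Pilot with spare old flies to see when their distribution stops changing, then use that duration for everyone, probably 30 to 45 minutes. Check that they reach the same place from warm and cool starts, and run each age with the gradient off.

Pilot single flies too. A healthy fly alone settles in about three minutes, so one photograph each could cover all 120 in five two-hour sessions, with 40 replicates per age. Old flies may need longer, so compare about a dozen at 3, 10 and 20 minutes, and switch to singles if the readings agree.

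Allow one week for piloting, three for collection, and two for blind scoring in Fiji and repeats. Make sure the old flies are already aging.

If 40 per age is a hard limit and the old ones never settle together, film them singly with the same camera and use free tracking software to separate choosing from stalling.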